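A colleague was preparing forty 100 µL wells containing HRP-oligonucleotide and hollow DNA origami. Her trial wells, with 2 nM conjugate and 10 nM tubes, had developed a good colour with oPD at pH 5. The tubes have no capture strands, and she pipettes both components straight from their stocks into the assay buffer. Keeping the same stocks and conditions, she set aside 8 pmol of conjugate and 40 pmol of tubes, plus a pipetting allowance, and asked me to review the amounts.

Her amounts are right. Extra care is needed when HRP is captured inside origami, purified and then dosed by DNA absorbance. That reading includes empty structures, and confinement may alter catalysis. At pH 5, loaded tubes can be roughly five times slower per mole than free conjugate with oPD, and slower again with TMB, while well-filled closed cages can raise turnover nearly tenfold with ABTS at pH 7.5. The evidence is mixed and the difference unexplained, so anyone using such constructs should measure their own against free conjugate.

Here, however, the tubes have nothing with which to capture the enzyme. The conjugate stays in solution, no purification removes it, and its concentration comes from its own stock. Any effect of the surrounding DNA was already present in her trial wells.

The ordinary calculation therefore applies: picomoles = nM × µL per well × wells/1000. This gives 2 × 100 × 40/1000 = 8 pmol of conjugate and, likewise, 40 pmol of tubes. She should prepare the plate as planned.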